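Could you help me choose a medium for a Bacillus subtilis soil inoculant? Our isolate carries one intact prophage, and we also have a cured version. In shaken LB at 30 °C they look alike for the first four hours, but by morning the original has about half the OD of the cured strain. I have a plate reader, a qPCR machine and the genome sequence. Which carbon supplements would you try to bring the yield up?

Most people would screen sugars and pick the highest overnight OD. That assumes your isolate stopped growing early, but it may have grown fully and then lysed while nobody was watching.

This can happen in E. coli K-12 carrying the O104:H4 outbreak Stx2a phage. It keeps up with its parent in plain LB, then drops early in stationary phase to some 10-30% of the parent's final OD, apparently because the prophage induces unaided. Support for this is limited, and even another Stx2a phage, 933W, can show no detectable release. Your Bacillus needs its own measurements, so I would proceed this way.

1. Fill in the missing night, which matters most. Run a 24-hour pilot with frequent readings, and check it against your flasks because aeration may change the outcome. Measure uninduced phage release too, though a titer alone won't establish OD loss.

2. From replicate curves, extract doubling time, peak OD, final OD and the proportion lost, 1 − final/peak.

3. For every medium, save exponential starter and final whole culture, liquid included. Run qPCR for a prophage gene and a chromosomal reference. Work out ΔCt = Ct(phage) − Ct(reference), then ΔΔCt = ΔCt(final) − ΔCt(starter). Your approximate fold increase is 2^(−ΔΔCt).

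4. Put the results together. A falling curve with a large increase supports induction. You need both, particularly as Bacillus can lyse for reasons unrelated to phage.

5. Now try single carbon sources in minimal medium, with the same measurements. Should leftover LB create two growth phases, take the doubling time from the second. Shortfalls that don't track phage copies point to a separate metabolic cost.

6. Test surviving colonies for the prophage by PCR, and take viable counts before and after any drop to check for death.

If the results point to induction, extra sugar may not recover the yield, and the cured strain may be your simpler option.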